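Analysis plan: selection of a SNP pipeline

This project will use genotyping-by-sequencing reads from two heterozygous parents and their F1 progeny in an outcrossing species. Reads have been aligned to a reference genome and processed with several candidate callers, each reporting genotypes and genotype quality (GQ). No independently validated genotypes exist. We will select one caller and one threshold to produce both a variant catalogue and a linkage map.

Rationale. We will evaluate each caller's complete output, with particular attention to sites that are monomorphic in the family. Callers that look equally accurate at shared segregating markers can differ by tenfold or more in spurious SNPs, because false heterozygotes accumulate mainly where nothing segregates. Strict GQ filtering does not guarantee their removal. Evidence on the size of this gap is limited and rests on older software, so we will measure it for our versions.

Preparation. We will exclude unrelated or poorly sequenced individuals, repetitive regions and sites fixed for the alternative allele. Sites must remain called in at least 80% of individuals after GQ filtering.

Classification. For n called individuals, we will calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n). These will determine the class, as parental calls may be absent or mistaken.

| Criterion | Cross | Errors counted |
|---|---|---|
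| Ho <0.2 | AA×AA | All calls carrying the minor allele |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

Decision. We will repeat the counts over a range of GQ thresholds for every caller. Yield will be the number of calls in the AA×Aa and Aa×Aa classes. Monomorphic-site errors and mappable-site errors will be plotted separately against yield, and AA×aa errors against calls in that class. Selection will rest on errors at matched yield, since equal GQ values are not comparable between programs.

Mapping and checks. Map markers will require consistent parents and Ho of about 0.4–0.6, with a wider window if few progeny remain. We will verify that Ho groups near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match chromosomes.

Limitation. These counts cannot reveal false heterozygotes among progeny at mappable sites.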